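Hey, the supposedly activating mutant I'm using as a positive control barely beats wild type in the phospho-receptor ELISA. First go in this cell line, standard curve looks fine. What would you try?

I'd first compare mutant and wild type in starved cells without ligand, across a lysate dilution series. Activating mutants usually stand out most at baseline, and serum or ligand lets wild type catch up. A good standard curve shows that the detection works, but says little about your cells or lysates.

These are the causes I'd consider, likeliest first:

- Wild type is already switched on. Starve in 0 to 0.5% serum for four hours to overnight. Overexpression can also activate receptors without ligand, so if you're transfecting, try three- and tenfold less plasmid, topped up with empty vector.
- There is less mutant receptor. Active mutants often turn over faster, so normalise phospho to total receptor. Check transfection efficiency too, since endogenous receptor can swamp a poorly expressed construct.
- The lysate is outside the useful range. Run four twofold dilutions and compare where the signal falls in proportion. If both samples are near blank, load more.
- Phosphorylation is being lost at harvest. Lyse on ice in the kit's recommended buffer with fresh phosphatase inhibitors, including activated orthovanadate for phosphotyrosine.

Your existing raw readings are the quickest clue. If both are high, suspect activated wild type or saturation. If both are low, suspect expression or harvesting. A phospho and total receptor blot on leftover lysate will help separate these, and a clear difference there points to the ELISA itself. Check that the kit detects a site your mutant affects, and that the mutation doesn't disrupt an antibody epitope.

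For the next plate, run empty vector, wild type and mutant, each starved with and without a 5 to 10 minute ligand pulse. Stimulated wild type then doubles as an independent assay control. If your receptor is ERBB4, overnight starvation and a short pulse can leave an activating mutant looking like wild type. In that case, also run a time course over several days of serum or growth factor withdrawal, with and without continuous neuregulin, and use a duration at which your control clearly separates.

If the gap stays small, run the same constructs in a line where the mutant is known to work, as yours may lack a partner it needs. Freeze single-use aliquots of that lysate as a control for future plates.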